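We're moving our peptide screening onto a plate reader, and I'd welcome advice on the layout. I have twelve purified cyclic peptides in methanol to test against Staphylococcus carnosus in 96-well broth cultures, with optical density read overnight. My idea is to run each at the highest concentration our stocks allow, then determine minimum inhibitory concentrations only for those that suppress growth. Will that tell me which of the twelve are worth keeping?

Put the dilutions into the first round. Your shortcut assumes that a peptide that fails at the top concentration must fail at all lower ones. In agar wells, that is false for at least one cyclic peptide, which inhibits at a low dose and gives no zone at ten times its best dose. The cause is unknown. It is established for one compound and one strain on agar, and whether it happens in broth is an open question, so let your own plates check it.

First, dilute a single stock of each peptide across several orders of magnitude. For scale, a series that works on agar runs 0.05, 0.5, 5, 50 and 100 µg per well. Those are not validated broth doses, so borrow the breadth and find your own best concentration. One low concentration won't do, because too little peptide also leaves growth untouched.

Second, keep the final volume and methanol content the same in every well. Run triplicates and solvent-only growth controls, and record the mass added as well as the concentration.

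Third, plot growth against concentration and look at the entire plot before the software calculates anything. If inhibition increases or levels off, do your usual analysis within that range.

Fourth, if a lower concentration inhibits more than a higher one, fill in intermediate concentrations to find where inhibition starts and stops. Repeat the ineffective high concentrations on the same plate as an effective dilution of the same stock, so that dead stock or insensitive cells can't explain the difference. Report the lowest active, best and highest active concentrations. Don't fit a standard saturating curve through the decline.

Finally, keep every peptide that reproducibly inhibits anywhere in its series. Set one aside only if it fails at every concentration, and record it as showing no activity over that range in this broth assay.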